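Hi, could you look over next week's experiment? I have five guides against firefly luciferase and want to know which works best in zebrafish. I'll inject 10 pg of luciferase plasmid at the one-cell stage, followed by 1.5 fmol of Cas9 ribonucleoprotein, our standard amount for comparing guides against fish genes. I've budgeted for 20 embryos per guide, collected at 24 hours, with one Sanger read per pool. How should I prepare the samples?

The usual choice would be whole-embryo lysis, but that includes cytoplasmic plasmid, which seems to escape editing and can hide your indels. Isolate nuclei first, and double your ribonucleoprotein to 3 fmol.

Homogenize dechorionated embryos in ice-cold isotonic buffer and spin at 10,000 × g. Resuspend the pellet, underlay with 1 M sucrose in PBS, and spin at 5,000 × g, then repeat this cushion step. Run each spin for 8 minutes at 4°C. Extract DNA from the final pellet. Supporting evidence is slim, so check for enrichment by sequencing the first supernatant too.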